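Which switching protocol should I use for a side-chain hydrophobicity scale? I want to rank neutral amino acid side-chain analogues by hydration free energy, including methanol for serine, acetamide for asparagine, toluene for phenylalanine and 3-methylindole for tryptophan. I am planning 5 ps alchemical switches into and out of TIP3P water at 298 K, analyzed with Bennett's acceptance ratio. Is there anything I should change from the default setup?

Work measured in a fast switch includes dissipation, and the amount depends on how the solute's cavity is opened. Default linear coupling almost always dissipates more, averaged over insertion and removal, than enveloping distribution sampling (EDS) with negative smoothness. That can cost around 2 kJ/mol in accuracy, enough to reorder close neighbors on your scale. Expect toluene and 3-methylindole to benefit more than methanol.

Sample the uncoupled state A and the solvated state B, and find the mean μ and standard deviation σ of U_B−U_A in each. Then drive λ between 0 and 1 with

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)],

where E = (1−λ)μ_A + λμ_B and, as a first choice, s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). A custom integrator can handle this. Leave soft cores on for both Lennard-Jones and electrostatic terms.

Add E(1) to each Bennett estimate. It differs among analogues, so forgetting it corrupts the ranking too.

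With 10 ps switches, either path would reproduce equilibrium values. For your 5 ps runs, use EDS across the whole series.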